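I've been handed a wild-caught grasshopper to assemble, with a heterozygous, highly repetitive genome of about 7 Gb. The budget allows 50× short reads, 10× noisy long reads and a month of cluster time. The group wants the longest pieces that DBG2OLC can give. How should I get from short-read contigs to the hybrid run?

These contigs will be signposts for lining up other data. A signpost repeated all over the map sends unrelated pieces to the same place, so its presence can be worse than its absence.

Here, collapsed repeats would probably tie together long reads from separate regions, costing me length and continuity. Support for that comes from a single inbred species, so I'll have to test it.

I'll plot depth against length, find the single-copy band, and initially keep contigs over 300 bp at 0.5 to 1.5 times its depth. Since this animal is heterozygous, half-depth contigs may be real, so I'll also try a lower floor. Both sets will run beside an unfiltered control, with matching settings and `LD 0`. I won't reject a filter for removing most contigs. I'll choose on final N50 and total length together, checking BUSCO and mapped depth for duplication.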